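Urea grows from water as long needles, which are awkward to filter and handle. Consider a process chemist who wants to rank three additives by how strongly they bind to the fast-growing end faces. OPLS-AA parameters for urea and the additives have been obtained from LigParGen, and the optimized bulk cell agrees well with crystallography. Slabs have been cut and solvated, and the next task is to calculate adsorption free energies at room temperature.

Binding to a crystal face is meaningful only if the model sustains the crystal. LigParGen's molecule-specific charges make it effectively distinct from tabulated OPLS-AA, and its urea should be expected to collapse into a dense amorphous solid. Optimization conceals this because it omits thermal motion. Restraining the slab would conceal it too, and even the cohesive energy can look right after collapse.

Before any adsorption work, compare the generated and tabulated charges. Run an unrestrained, periodic 5 × 5 × 5 bulk supercell with each model for at least 10 ns at 300 K and 1 bar, with independently scaled axes. Reject any model that loses the experimental positions and orientations. Tabulated OPLS-AA and the charge-optimized GAFF-D3 are good candidates to carry forward.

Next, check the survivor from another polymorph, at higher temperatures, and against solution densities and diffusion up to supersaturation in your chosen water model. Rebuild the slabs from its equilibrated cell, and then rank the additives.

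Excessive charges are the probable cause, though unconfirmed. The additives' parameters may be sound and should be judged separately.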